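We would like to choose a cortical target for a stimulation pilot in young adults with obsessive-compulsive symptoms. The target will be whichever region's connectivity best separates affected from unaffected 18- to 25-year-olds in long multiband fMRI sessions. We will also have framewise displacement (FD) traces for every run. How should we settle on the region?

Most people would adjust for mean FD and take the peak. Yet in young adults, magnitude holds only about half the variance among FD features, leaving out spikiness, frequency content and autocorrelation.

Compute distribution, wavelet and Hurst features per run, average them per person, standardize, and extract about five principal components. Compare your groups on these, then rebuild the map with them added to mean FD. The second map is not proven less biased, so report both and choose a region that stands out in each.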